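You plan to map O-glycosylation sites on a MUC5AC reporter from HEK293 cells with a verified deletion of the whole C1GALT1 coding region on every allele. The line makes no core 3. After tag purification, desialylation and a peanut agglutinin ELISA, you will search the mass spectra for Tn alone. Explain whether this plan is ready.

**Model answer.** The search treats an engineered block as absolute. That fails when a gene remains able to supply some activity, as when an uninduced hormone-synthesis gene leaks enough to stimulate plant cell growth.

Cells lacking only the chaperone COSMC can likewise retain minor core 1 despite a negative ELISA, possibly because some synthase still folds. Reports are mixed, so those cells should be checked with a Hex1HexNAc1 search.

However, residual folding requires a synthase to fold. These cells have no C1GALT1 coding sequence, and hence no such protein. The plan is ready: search for HexNAc (+203.0794 Da) on serine and threonine, allowing enough modifications to fill every site.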